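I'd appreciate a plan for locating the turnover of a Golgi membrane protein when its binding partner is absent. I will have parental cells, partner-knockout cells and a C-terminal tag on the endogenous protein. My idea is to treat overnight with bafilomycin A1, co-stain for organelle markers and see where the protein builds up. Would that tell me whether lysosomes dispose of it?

It might, but a Golgi signal would leave you unable to say. Extended bafilomycin treatment can partly rescue a poorly retained protein in the Golgi, away from its usual site of destruction. The support for this is slim, amounting to unquantified images of GNPTαβ in a single LYSET-knockout line, so test your own protein without the drug.

Begin with long exposures of tag blots from untreated cells. Small bands that stand out in the knockout are likely digestion products, though a lysate cannot place them.

Next, load both lines with dextran-coated magnetite for 24 hours, chase for 24 hours and recover lysosomes magnetically. Blot for every form of the protein, including fragments.

Above all, run a parallel arm with 24 hours of E64d, leupeptin and pepstatin A, for both isolation and staining. Untreated lysosomes can look empty simply because they digest what arrives. Compare untreated, inhibited and bafilomycin coverslips, with parental and target-knockout controls.

Believe lysosomal staining under protease inhibitors over Golgi staining under bafilomycin. If neither lights up lysosomes, conclude delivery only if knockout lysosomes carry excess protein or fragments in either arm, and otherwise withhold judgment.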